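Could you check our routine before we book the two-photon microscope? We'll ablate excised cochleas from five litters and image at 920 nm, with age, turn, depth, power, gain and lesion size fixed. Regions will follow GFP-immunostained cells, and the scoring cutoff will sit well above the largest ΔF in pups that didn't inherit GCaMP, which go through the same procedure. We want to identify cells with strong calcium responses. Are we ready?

Assigning a channel's light to one emitter is risky when the specimen has others. Protein spectroscopists meet this when emission, probably from ionized tyrosine, gets counted as tryptophan. Your equivalent is that injured cochlear epithelium can brighten without indicator, probably through cell shrinkage. It does so for about a minute and is even reduced by the purinergic blocker PPADS, so neither property proves calcium.

To mislead you, that light would have to meet your scoring rule. But your cutoff already comes from identically ablated indicator-negative littermates, and your regions follow expressing cells. Those are the conditions under which brightening can be attributed to calcium. Book the microscope, run the routine unchanged, and report the cells that pass as calcium responders.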